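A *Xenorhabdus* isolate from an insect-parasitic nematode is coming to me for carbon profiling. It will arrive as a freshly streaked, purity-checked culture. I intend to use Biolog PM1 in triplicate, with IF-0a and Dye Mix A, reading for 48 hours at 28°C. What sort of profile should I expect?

Contamination from the nematode would be the first worry, but the purity check covers that.

I am carrying a standard medium over to an organism whose tolerance of it I don't know. An unsuitable medium lowers all responses together, making a versatile organism appear fussy.

In the related genus *Photorhabdus*, IF-0a reportedly inhibits growth and respiration, and tested strains couldn't use inorganic nitrogen. With the mechanism unknown, I can only suspect that my isolate will also give weak plates and false negatives.

I'll pilot IF-0a against ammonium-free modified M9 at pH 6.8, matching dye and cell density, with 20 mM mannose and 0.05% Casamino Acids in both. If both color well, I'll keep IF-0a and check whether the Casamino Acids are needed. If IF-0a is weaker, I'll adopt the *Photorhabdus* remedy: M9 with Casamino Acids alone for carbon plates, or with mannose alone for any later nitrogen plates.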